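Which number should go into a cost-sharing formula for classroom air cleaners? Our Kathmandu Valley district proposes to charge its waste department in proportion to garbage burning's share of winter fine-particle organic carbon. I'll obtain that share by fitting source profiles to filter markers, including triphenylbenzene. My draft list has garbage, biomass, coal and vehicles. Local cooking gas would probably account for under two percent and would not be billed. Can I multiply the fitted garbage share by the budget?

Put gas in the fit even though nobody will be billed for it. In Kathmandu Valley winter models, excluding that small source raises garbage carbon by roughly half, despite triphenylbenzene and with nearly unchanged fit statistics. The department's bill would rise in proportion. Use a natural gas profile for the base run, then remove only that profile and compare all the sources. Which run is nearer the truth remains unsettled. Multiply each garbage share by the budget, and present both bills if the shares differ by more than the model's uncertainty.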